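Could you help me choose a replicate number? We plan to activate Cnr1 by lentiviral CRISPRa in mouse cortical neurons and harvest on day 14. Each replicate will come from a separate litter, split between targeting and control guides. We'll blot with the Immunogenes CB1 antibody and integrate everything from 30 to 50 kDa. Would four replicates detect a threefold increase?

Variation between litters is the usual concern, but your paired design allows for it. I'd look instead at the integration window, which turns distinguishable signals into one number. Whenever only one contributor responds, the others drag the fold change toward one. Biofilm assays suffer from this when stain from a heavy surface ring is dissolved together with a responding film on the well bottom.

Your window holds two bands, although both depend on Cnr1. After activation, the faint one near 45 kDa can rise two- to fivefold while the dominant one near 33 kDa stays put. If the faint band supplies a fifth of the control signal, tripling it gives you only 1.4-fold overall, so your experiment could be badly underpowered.

Results vary between labs, so check this in a pilot before fixing the number. Name the 45 kDa band as your primary readout, establish each band's linear range with diluted lysate, and compare each loading-normalized band with its own control. Report both, and calculate replicates from the upper band's effect and scatter.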